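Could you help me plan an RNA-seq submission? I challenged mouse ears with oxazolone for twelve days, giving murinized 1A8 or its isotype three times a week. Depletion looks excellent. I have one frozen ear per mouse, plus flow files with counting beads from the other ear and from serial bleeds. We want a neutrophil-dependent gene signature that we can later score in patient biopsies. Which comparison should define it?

Reopen the flow files before paying for sequencing. This antibody can clear neutrophils and also increase monocytes in blood and inflamed skin. Your signature could then include transcripts from incoming monocytes and miss genes that both cell types express.

Within live CD45+ CD11b+ cells, take monocytes as CD115-positive in blood and Ly6C-high in ear. Take neutrophils as Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative, because your injections mask Ly6G. Use the beads to obtain cells per microliter and per ear, since losing neutrophils inflates every other percentage. Then calculate treated-to-isotype ratios with confidence intervals. The rise has not been widely characterized, so your own counts must decide.

If monocyte ratios sit tightly around one, sequence depleted against isotype ears. If either compartment shows a gain, add a cohort given rat 1A8, with its own inflamed isotype group. Confirm that this weaker antibody substantially lowers ear neutrophils and leaves monocytes steady. Build the signature from genes that move the same way under both regimens, and treat those changing only with murinized antibody as unresolved.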